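A total overstates one component whenever something else feeds it.

In sludge tests, dissolved carbon that disappears is credited to microbes digesting a polymer. Some probably just sticks to sludge or glass, so biodegradation looks far more complete than oxygen consumption would show.

In gel shift assays, extra free DNA is credited to a ligand loosening a protein's grip. The ligand may instead stop protein and DNA from precipitating, which also frees DNA and exaggerates the loss of affinity.

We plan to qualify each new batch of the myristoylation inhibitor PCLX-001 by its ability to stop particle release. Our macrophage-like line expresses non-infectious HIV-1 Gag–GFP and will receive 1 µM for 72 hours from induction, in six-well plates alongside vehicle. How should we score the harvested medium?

The convenient readout, p24 ELISA, also pools two sources. Particles correspond to digested carbon or truly released DNA, and soluble Gag is the extra contributor. A good batch could therefore be rejected.

In this line, inhibition can roughly triple supernatant p24 while pelleted Gag becomes undetectable, probably because unassembled Gag escapes in soluble form. Score the particles separately.

1. Confirm unchanged viability, since dying cells release Gag.
2. Clear the medium at 3,000 g for 10 minutes, saving an aliquot for total p24.
3. Spin the rest through 20% sucrose at 120,000 g for one hour at 4°C.
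4. Blot equal proportions of pellets and lysates. Accept batches that remove pelleted Gag while cellular Gag holds steady.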